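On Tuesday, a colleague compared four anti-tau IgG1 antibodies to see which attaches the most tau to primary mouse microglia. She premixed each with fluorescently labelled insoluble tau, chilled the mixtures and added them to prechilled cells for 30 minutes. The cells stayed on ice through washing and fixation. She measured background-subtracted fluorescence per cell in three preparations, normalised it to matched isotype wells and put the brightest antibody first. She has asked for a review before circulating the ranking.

Ranking by brightness can mislead when warm microglia spend hours with tau. Under those conditions, Fcγ receptor engagement promotes lysosomal degradation, so a good clearer can leave dim cells while poorly cleared complexes accumulate.

Her cells, however, stayed on ice, where internalisation and lysosomal digestion are essentially stopped. Nothing had the chance to clear the bound tau, and more fluorescence means more tau attached, which is what she asked. Her isotype-normalised analysis is appropriate. She should circulate the binding ranking as it stands, with the brightest antibody first.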